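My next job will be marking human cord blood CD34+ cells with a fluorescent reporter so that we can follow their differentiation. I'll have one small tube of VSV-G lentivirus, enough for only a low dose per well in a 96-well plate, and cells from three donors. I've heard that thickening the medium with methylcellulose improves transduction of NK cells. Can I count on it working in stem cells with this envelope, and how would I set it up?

Yes, the benefit extends to CD34+ cells, with either VSV-G or the baboon envelope, BaEV. The familiar five- to eightfold figure belongs to BaEV in expanded NK cells, so I'll budget vector from my own counts. Simply raising the dose would empty my tube before the third donor.

The setting that matters most is the final viscosity. I want 3 centipoise (cP), compared with about 0.8 for ordinary medium, and I won't assume that thicker is better.

1. I'll prepare 56 kDa methylcellulose at 3% in IMDM.
2. I'll find the published concentration that gives 3 cP for that grade. Failing that, I'll run dilutions through a capillary viscometer at 37°C. Viscosity in cP is about 0.69 × sample time / water time, so the right dilution takes a little over four times as long as water.
3. I'll calculate stock volume as final volume × target percentage / 3. The cell suspension and vector both count towards the final volume, or the wells would end up too thin.
4. I'll mix cells, stock and vector in about 200 µL per well, keeping our normal stem cell medium and cytokines. For the first donor, I'll also plate unthickened wells at the same non-saturating dose, to learn how much vector I can save.
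5. After 24 hours, I'll wash the cells in warm medium and return them to culture.
6. On day nine, I'll count live fluorescent cells in both conditions. An earlier reading would make stable marking look better than it is.

If the counts show no gain, I'll verify the viscosity and try concentrations on either side, returning to our standard method only if none helps. With a higher yield in hand, I'll confirm it in the other two donors and cut the dose to the least that supplies our differentiation cultures.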